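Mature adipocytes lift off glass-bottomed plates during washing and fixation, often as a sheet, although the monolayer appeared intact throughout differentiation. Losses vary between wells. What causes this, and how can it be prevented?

The usual cause is weak adhesion to glass combined with shear during washing. Lipid-filled cells are buoyant and bound together by their own matrix, so one lifted edge peels the whole sheet. Differences in pipetting explain the variable losses.

1. Make liquid changes gentler. Replace vacuum aspiration with slow pipetting against the wall, leaving about 50 µl in each well of a 96-well plate. Use warm PBS containing calcium and magnesium.

2. Fix before washing where the assay allows. Add an equal volume of warm 8% paraformaldehyde directly to the medium for 15 to 20 minutes. Keep subsequent washes gentle, as fixed sheets can still lift.

3. Coat the glass. Collagen I at about 50 µg/ml or fibronectin at 10 µg/ml is a good start. Gelatin cross-linked with glutaraldehyde, then quenched and rinsed thoroughly, lasts better in long cultures.

4. Avoid an old, crowded sheet. Differentiate on plastic, replate onto coated glass around day 5 to 7, and assay two to four days later.

To find the weak point, compare coatings on one plate, fix half directly, and inspect after each step. Tears starting where the tip sits indicate handling, whereas edges curling before any wash indicate poor adhesion. If losses persist, switch to tissue-culture-treated optical polymer plates, which hold adipocytes better and suit most confocal imaging, although TIRF is best kept on glass.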